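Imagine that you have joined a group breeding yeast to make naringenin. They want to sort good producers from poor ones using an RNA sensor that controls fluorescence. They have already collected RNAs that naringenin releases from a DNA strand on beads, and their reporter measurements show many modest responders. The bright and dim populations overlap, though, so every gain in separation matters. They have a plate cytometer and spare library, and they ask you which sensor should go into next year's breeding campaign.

Before choosing, ask what an RNA had to do to reach that shortlist. It had to pair with the DNA strand. If its docking sequence was tucked inside its own fold, it went out with the wash, and it might have been your best sensor. That is the price of Capture-SELEX's efficiency.

So divide the library into two arms and never mix them. In the capture arm, do about seven rounds, eluting for five minutes with roughly 100 µM ligand. Stop when elution has clearly climbed for two rounds, because one sequence can soon take over.

In the other arm, attach naringenin to resin. If that masks its binding groups, you will have to stay with capture. Otherwise, do about ten rounds: preclear on blank resin, bind, wash with twelve column volumes, and elute with roughly 500 µM free ligand, solubility permitting. Once you see enrichment, wash harder, and counter-select if nonspecific retention grows. Freeze every round, since lowering the eluting concentration can cost you good switches.

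Now put roughly capture rounds five and seven, and column rounds six, eight and ten, into the reporter's 5′ UTR in a nonproducing strain. Presort for cells that glow without ligand. Measure about 100 clones per pool, normalise to a constitutive second colour, and divide the signal without ligand by the signal with it.

Your column pools will probably look dead. Here is the part to remember: keep screening them. You only need one clone, and a median cannot show it to you. When capture hits start repeating, give every spare well to late column pools. Allow three divided by the hit frequency for 95% odds, so one in 400 means 1,200 clones.

Retransform outliers regardless of read count, check dose response and specificity, and test whether column hits hybridise to the capture strand. Finally, vary the length and stability of each winner's closing stem.

We have too little evidence to say how often the column wins. Compare the finalists side by side, and build the campaign on the best.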